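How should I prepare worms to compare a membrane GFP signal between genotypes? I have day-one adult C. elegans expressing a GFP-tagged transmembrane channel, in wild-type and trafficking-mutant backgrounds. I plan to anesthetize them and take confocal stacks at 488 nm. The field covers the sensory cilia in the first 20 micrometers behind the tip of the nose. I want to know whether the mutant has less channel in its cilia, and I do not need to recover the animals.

Your plan to image them live is the right one.

Preparation needs more thought when a reporter lies in or behind the intestine, whose granules fluoresce under 488 and 561 nm light. There, briefly fixing adults in 95°C water can remove nearly all of that background while generally preserving membrane-anchored reporters, subject to a comparison with live siblings. Your field is at the nose, however, and the intestine begins behind the pharynx, far outside it. No gut granules overlap your cilia. Heating would bring no benefit, and you would have to prove that it had not distorted them.

You can follow the ordinary procedure.

1. Grow both genotypes together under the same conditions and pick age-matched adults. Include a few untagged worms as a routine background control.
2. Immobilize them in 3 mM levamisole on an agar pad and add a coverslip. Keep the interval between mounting and imaging short and similar for all animals.
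3. Choose laser power, gain, pinhole and slice spacing using the brightest genotype, making sure that no ciliary pixels saturate. Hold these settings constant.
4. Find each nose in transmitted light to limit bleaching, and collect a stack through the full depth of the cilia. Alternate between genotypes during the session.
5. Hide the genotype labels, make summed projections with equal numbers of slices, and outline the cilia using a consistent rule.
6. Calculate the corrected signal as integrated intensity − (outlined area × mean local background). Check that the same region in untagged worms contributes little.
7. Average the measurements within each worm, repeat on independent days, and compare genotypes while accounting for the imaging day.

Record ciliary length as well, because a shorter cilium can contain less total channel at an unchanged concentration. If the lengths differ, report signal per unit length alongside the total.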